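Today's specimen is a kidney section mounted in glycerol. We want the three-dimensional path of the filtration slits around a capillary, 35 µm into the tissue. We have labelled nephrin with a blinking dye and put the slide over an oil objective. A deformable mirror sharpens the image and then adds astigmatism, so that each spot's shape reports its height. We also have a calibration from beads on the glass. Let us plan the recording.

Ask first what sets our axial error. It is roughly the uncertainty in the width difference, wx − wy, divided by the slope of that difference against z. Halve the slope and you double the error, however carefully you recalibrate.

Now, glycerol is close to oil in refractive index, but the mismatch accumulates over 35 µm. Our mirror removes low-order spherical aberration, while the remaining higher orders suppress ellipticity. With the bead setting, the slope falls and our capillary looks squashed, even if its lateral detail is beautiful.

So we apply more astigmatism the deeper we go. To find how much, we simulate the point spread function at each depth, including the index mismatch. We refocus, take out only the modes the mirror corrects, and add a range of astigmatism amplitudes. We fit these spots as we would real ones and keep the amplitude whose curve matches the beads. On the microscope, we correct first and add that amplitude second. Finally, we check that known stage steps, scaled for focal shift, give matching changes in z.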